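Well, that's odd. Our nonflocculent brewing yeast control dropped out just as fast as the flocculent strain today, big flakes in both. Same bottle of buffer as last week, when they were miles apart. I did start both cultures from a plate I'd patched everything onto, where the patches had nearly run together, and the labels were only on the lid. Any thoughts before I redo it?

Most likely your control culture contains the flocculent strain. Nearly touching patches make carryover easy, and a rotated lid could have had you picking flocculent yeast twice. The buffer is unlikely to be at fault, since it worked last week.

1. Streak both strains from frozen stocks or the original slants onto separate YPD plates, labelled on the base. Allow two to three days at 25 to 28°C.
2. Grow three single colonies of each, matching last week's medium and harvest time, since flocculation changes as sugar runs out.
3. Wash in EDTA, rinse with water, and assay at matched density in your usual calcium-containing buffer.

If you still have today's control, resuspend some flakes in 50 mM EDTA at pH 8. True flocs should disperse and return after washing and adding calcium. If they persist, look under the microscope for unseparated cells, precipitate or contaminants.

To find out what happened, streak that culture and test about ten colonies. A mix of behaviours indicates carryover, while all flocculent suggests the wrong patch or a takeover. You needn't wait for this before repeating.

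If the fresh control also flocculates, try new medium and buffer, then another stock vial. I'd exclude today's result and retire the patch plate, along with anything else started from it.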